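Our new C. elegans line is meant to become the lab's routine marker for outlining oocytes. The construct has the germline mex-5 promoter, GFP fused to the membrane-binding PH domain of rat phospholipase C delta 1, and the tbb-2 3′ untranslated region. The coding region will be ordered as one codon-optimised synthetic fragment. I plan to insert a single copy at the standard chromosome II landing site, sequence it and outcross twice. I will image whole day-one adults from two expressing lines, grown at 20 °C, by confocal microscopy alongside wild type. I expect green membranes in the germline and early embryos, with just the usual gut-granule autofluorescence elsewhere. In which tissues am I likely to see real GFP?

Your expectation rests on the mex-5 promoter restricting transcription, because the tbb-2 3′ untranslated region is broadly permissive and would do little to suppress a stray somatic transcript. So the question is whether anything in your version undermines that restriction.

The insertion could, if it were a multicopy array or sat beside an unfamiliar enhancer. A sequenced single copy at the standard chromosome II site keeps you in the setting where this promoter is routinely used. The coding region could also matter, since foreign DNA can contain sequences that a worm reads as enhancers. Codon optimisation should disrupt many such motifs in the native rat sequence. It could create new ones, but nothing in your design points to a particular tissue, and imaging whole adults beside wild type is already the right way to detect that. Both lines would share such a signal, so their agreement alone would not prove that it came from the promoter.

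Germline silencing is another risk for a foreign sequence, but it would remove signal without relocating it, and you are choosing expressing lines. The PH domain binds the plasma membrane lipid PI(4,5)P₂, which worms also have, and it provides no route for export to neighbouring tissues. Maternal protein will pass into embryos and outline their somatic cells too, but dilution and turnover should remove it long before adulthood.

I therefore expect real GFP at the membranes of the adult germline, including the distal germ cell partitions and oocytes, and in early embryos in the uterus, possibly with some signal in sperm. I would not expect it in adult somatic tissues, and gut granules that match wild type can be read as autofluorescence. Build and image the line as you planned.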